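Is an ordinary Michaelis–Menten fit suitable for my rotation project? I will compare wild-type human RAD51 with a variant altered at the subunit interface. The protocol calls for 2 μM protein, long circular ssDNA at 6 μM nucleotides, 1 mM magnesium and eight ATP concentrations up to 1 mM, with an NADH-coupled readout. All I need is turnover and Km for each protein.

Yes, it is. These comparisons run into trouble when long ssDNA is present in large excess, because wild-type RAD51 then slows and a sluggish variant can appear normal. Your 6 μM nucleotides divided by 2 μM protein comes to 3 nucleotides per protomer, which is already the right ratio for the job.

Take the steady linear slope at 340 nm for each ATP concentration and subtract a blank lacking RAD51. Convert it to a rate using your path length and the NADH extinction coefficient of 6,220 M⁻¹ cm⁻¹, with one NADH consumed per ATP. As with any coupled assay, make sure the coupling enzymes are not limiting.

Fit replicate rates by nonlinear regression to v = Vmax[ATP]/(Km + [ATP]), checking that your points bracket Km and approach saturation. Dividing Vmax in μM per minute by 2 μM gives turnover per minute.

Run the protocol as written and report both constants with confidence intervals.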